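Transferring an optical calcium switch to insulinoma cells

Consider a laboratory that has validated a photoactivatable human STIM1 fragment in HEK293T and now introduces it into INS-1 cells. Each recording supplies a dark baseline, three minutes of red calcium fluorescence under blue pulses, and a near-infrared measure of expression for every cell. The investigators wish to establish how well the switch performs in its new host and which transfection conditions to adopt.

The customary practice of judging a tool by its brightest cells assumes that extra protein never hurts. An actuator that depends on native Orai channels can violate this assumption. In a β-cell line, strongly expressing cells may respond less than faint ones, even though HEK293T cells respond almost uniformly.

The evaluation must therefore span all expression levels and include nonresponders. For each cell, calculate (F − F0)/F0 about 100 seconds into stimulation, where F0 is the unstimulated signal. Graph this against reporter intensity and test for correlation in either direction. Graph the baseline likewise, since elevated resting calcium also depresses the quotient.

A declining response calls for human Orai1 expressed from the same transcript as the actuator. The partners must come from the same species. Supplying the channel should restore the bright cells and leave responses largely independent of expression. Where native Orai is itself under investigation, reduce the actuator dose instead.

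Support for the decline is limited to one cell line, and channel scarcity remains an unproven explanation. Each new host requires its own graph.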